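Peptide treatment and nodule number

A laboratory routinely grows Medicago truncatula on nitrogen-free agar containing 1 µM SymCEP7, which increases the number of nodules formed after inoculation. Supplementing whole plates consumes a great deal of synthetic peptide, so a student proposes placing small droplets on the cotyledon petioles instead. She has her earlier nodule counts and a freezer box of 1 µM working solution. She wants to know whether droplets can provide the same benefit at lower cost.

Recalibrate the dose for the shoot, using water and tenfold steps from 1 pM to 1 µM, with 10 nM as the positive control. On petioles, SymCEP7 promotes nodulation from 10 pM to 10 nM, has no detectable effect at 100 nM, and inhibits it at 1 µM. The student's undiluted solution should therefore give fewer and later nodules than water.

Access probably explains the greater sensitivity. Most root-applied peptide remains outside the endodermis, whereas a droplet bypasses this barrier on its way to CRA2, the receptor in the shoot vasculature. Why an excess inhibits is unknown.

Apply 10 µl to four-day-old seedlings and restore that volume daily for five days, avoiding runoff. Begin by the time of inoculation, since limited evidence suggests that the next day is too late. Root comparisons need at least 48 hours of pretreatment.

Score about 24 plants per dose, early and at 14 days, and repeat independently. Compare each concentration with water using two-sided tests, because a monotonic fit conceals the reversal.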